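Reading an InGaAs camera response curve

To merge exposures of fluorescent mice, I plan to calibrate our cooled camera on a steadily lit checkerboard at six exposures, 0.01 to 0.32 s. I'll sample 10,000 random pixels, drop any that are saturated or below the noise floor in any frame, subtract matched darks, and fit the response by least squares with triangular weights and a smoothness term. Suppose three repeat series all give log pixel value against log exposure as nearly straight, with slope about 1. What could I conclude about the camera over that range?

I'll follow the light from the checkerboard. Some misses the lens, some is lost in the optics, and some fails to make electrons, but those fractions stay fixed as exposure changes. They shift the intercept of a log plot and leave its slope alone. The collected charge is joined by dark current and a readout offset, and matched darks remove both, leaving their noise.

Next, some pixels get left behind. Could my selection hide a nonlinearity? Survivors must stay usable across a 32-fold exposure range, so I lose the brightest and dimmest. That limits the counts I have tested, but it doesn't force the survivors to double when exposure doubles. Compression within their range would still show as a bend.

Finally, the counts enter the fit. Could weighting and smoothing manufacture the line? Triangular weights make the ends less well constrained, and smoothing could hide a small kink. Neither favours a slope of 1, though, which is set by the known exposure ratios. A response with exponent 0.8 would give only a 16-fold rise over my series, far too large a shortfall to be smoothed into 32-fold.

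I can conclude that the camera is approximately linear over the retained signal range at 0.01 to 0.32 s, with dark-subtracted counts proportional to the light collected. Within that range and at the same settings, I can merge mouse images by subtracting matched darks, dividing by exposure time and taking a weighted average of the valid readings.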